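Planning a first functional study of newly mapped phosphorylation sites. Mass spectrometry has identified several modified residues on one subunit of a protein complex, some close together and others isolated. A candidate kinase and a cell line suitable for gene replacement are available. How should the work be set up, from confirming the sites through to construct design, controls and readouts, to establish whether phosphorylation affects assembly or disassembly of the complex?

Confirm the sites first, then replace the endogenous subunit with the smallest mutations that remove phosphorylation while preserving basal binding, and measure assembly and disassembly separately.

Inspect the spectra, treating localisation probabilities below about 0.75 as ambiguous, particularly within clusters. Use Phos-tag gels with a phosphatase control, or targeted mass spectrometry, to establish when phosphorylation occurs and how much protein carries it. Test the kinase by acute inhibition, independent depletion and an in vitro assay. Comparing free and complex-bound subunit is especially useful, because enrichment in either pool suggests the direction of the effect.

Prioritise sites by conservation, kinase consensus and position on a structure or AlphaFold model. Mutate isolated sites individually, and clusters both whole and in smaller groups from the start, using alanine for serine or threonine and phenylalanine for tyrosine. Multiple substitutions can weaken an interface and imitate or cancel the effect being tested, so check that each mutant binds like wild type when neither is phosphorylated. Test the smaller groups even if the whole-cluster mutant looks normal, since it might be leaving the complex without needing phosphorylation. Aspartate or glutamate versions provide supporting evidence, but often mimic phosphate poorly.

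Screen transiently, then knock in the informative mutants, keeping two or three independent clones and a wild-type control with the same tag. Check abundance and localisation. If the subunit is essential, inducible rescue after degron or RNAi depletion is better, and also limits adaptation.

Measure complex levels by co-IP with phosphatase inhibitors, backed by native gels or size exclusion, in three independent experiments. To separate assembly from disassembly, pulse-label a Halo or SNAP tag and follow new subunit entering and old subunit leaving. Run every construct with the kinase active and inhibited. The convincing result is a mutant that behaves normally with the kinase off and fails to respond with it on. If it still responds, look for remaining sites or another phosphorylated subunit.

Where purified components are available, finish by adding kinase before or after assembly, with kinase-dead and no-ATP controls, and test whether phosphatase reverses the effect.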